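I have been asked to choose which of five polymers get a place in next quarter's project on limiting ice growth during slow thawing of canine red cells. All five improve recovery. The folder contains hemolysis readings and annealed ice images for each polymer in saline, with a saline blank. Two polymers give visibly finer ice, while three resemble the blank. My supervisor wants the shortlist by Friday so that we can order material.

A quick shortlist would drop three polymers that might inhibit recrystallization in the mixture we actually freeze. These images contain no cells, and cells can change an additive's behavior.

Before cutting anything, I need four samples per polymer: saline, polymer, washed cells, and polymer plus cells. I'll use the protective dose and matched hematocrits, covering our freezing density and values on either side. Each gets three independent splats, annealed for 20 minutes at −8 °C, with G taken as the average size of the ten largest grains per field.

I'll rank on G(polymer + cells)/G(cells) at our working density. Where that is clearly below both one and G(polymer)/G(saline), the inhibition depends on cells, and the polymer stays in contention. I'll confirm the finalists in sucrose sandwiches.

The evidence for such effects is narrow, so the shortlist may not change, and finer ice won't prove why recovery improves. If Friday comes first, I'll label those three "no detectable inhibition alone, untested with cells" and ask to delay the order.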